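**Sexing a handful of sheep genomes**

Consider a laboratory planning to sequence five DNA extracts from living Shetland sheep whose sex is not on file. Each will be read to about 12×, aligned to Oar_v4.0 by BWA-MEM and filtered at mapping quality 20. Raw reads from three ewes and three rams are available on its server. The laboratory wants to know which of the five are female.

Put the six known animals through the same workflow, and test cutoffs of 0.65 and 0.50 on them before classifying the five. These cutoffs apply to Rx, the coverage of X relative to the autosomes. In this workflow, a ewe's Rx is about three quarters of the theoretical 1.0, and a ram's about five sixths of the theoretical 0.5. A typical ewe thus fails the human criterion for XX, which is a value above 0.80.

To obtain Rx, count filtered, nonduplicate reads per unit length on each chromosome, and divide the result for X by the autosomal mean. Next, divide the X result by each of the 26 autosomal results in turn. The standard deviation of these quotients, divided by √26, gives the SE.

Five unknowns are too few to cluster reliably and may all be one sex, so plot them beside the known animals. If the cutoffs sort those six correctly, record an extract as female when Rx − 1.96 × SE > 0.65, as male when Rx + 1.96 × SE < 0.50, and as undetermined when neither holds.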